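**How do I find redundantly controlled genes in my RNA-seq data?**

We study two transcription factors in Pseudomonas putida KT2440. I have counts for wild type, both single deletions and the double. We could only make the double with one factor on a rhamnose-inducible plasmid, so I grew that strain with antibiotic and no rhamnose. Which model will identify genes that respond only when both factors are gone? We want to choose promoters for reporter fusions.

Try to cure the double mutant of its plasmid, then collect fresh RNA. Leaky expression could keep your shared targets near single-mutant levels, while antibiotic and plasmid burden could create false hits. Those effects are confounded with genotype in your counts. Difficulty making the deletion does not prove that the finished strain needs the plasmid.

Freeze a stock and propagate independent lines in plain LB, transferring 1:1,000 daily for several days. Screen each transfer for drug-sensitive colonies and verify the earliest by PCR for both deletions, the plasmid and the supplied gene.

Sequence those clones, their plasmid-bearing ancestor and the original parent. For any unintended mutation, check whether expressing the intact gene slows the cured strain, and whether disrupting it in the parent changes your transcripts.

Then grow all four plasmid-free genotypes without antibiotic or rhamnose, record growth, and fit `~ A + B + A:B`, where A and B indicate the deletions. Choose genes with a strong interaction and little change in either single mutant.

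Success is not guaranteed. If the plasmid persists despite easy loss from a control, or cured cells are very sick or need suppressors, quantify leftover protein and report a depletion experiment.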